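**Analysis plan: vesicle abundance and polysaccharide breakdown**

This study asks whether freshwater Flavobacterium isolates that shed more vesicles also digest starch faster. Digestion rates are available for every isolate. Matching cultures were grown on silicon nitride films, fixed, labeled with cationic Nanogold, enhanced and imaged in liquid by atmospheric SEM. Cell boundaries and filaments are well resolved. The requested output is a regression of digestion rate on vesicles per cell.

A regression on the existing images could wrongly suggest that vesicles are unrelated to digestion. Enhanced gold can leave them barely visible, probably through insufficient metal loading, so high and low producers may both score near zero. The predictor will therefore come from fresh dishes given a membrane counterstain.

**Preparation.** Work will take two days in a fume hood, at room temperature except where specified. Three distilled water washes of three minutes will follow steps 2, 3 and 5–9.

1. Fix cultures in 1% paraformaldehyde plus 3.5% glutaraldehyde in 0.1 M phosphate (pH 7.4, 30 minutes) and rinse.
2. Incubate with positively charged 1.4 nm Nanogold (6 µM, 20 minutes).
3. Develop with gold enhancer (10 minutes).
4. Exchange into 0.15 M cacodylate with 2 mM calcium chloride (pH 7.4).
5. Stain lipids with 2% osmium tetroxide plus 1.5% potassium ferricyanide in the same buffer (20 minutes).
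6. Create sites for further osmium with filtered 1% thiocarbohydrazide (20 minutes).
7. Restain with 2% aqueous osmium tetroxide (30 minutes).
8. Hold in 2% aqueous uranyl acetate (overnight, 4 °C).
9. Finish with 0.4% lead citrate (2 minutes).
10. Acquire images in about 10 mg/mL glucose at 30 kV, at no more than about 20,000×.

**Acceptance.** Low counts will be accepted only if purified vesicles, examined with and without counterstain, are distinct after the full procedure. Stained cell-free medium will serve as the reference for precipitates. Budding will be verified by negative-stain TEM.

**Analysis.** Each culture will be scored for vesicles per cell and per 100 µm². Digestion rate will be regressed on each isolate's mean count per cell.

**Interpretation.** The staining advantage rests on qualitative evidence in a single species, and the proportion still undetected is unknown. Counts cover material retained within roughly 2–3 µm of the film, so any statement about total secretion will require a supernatant assay.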